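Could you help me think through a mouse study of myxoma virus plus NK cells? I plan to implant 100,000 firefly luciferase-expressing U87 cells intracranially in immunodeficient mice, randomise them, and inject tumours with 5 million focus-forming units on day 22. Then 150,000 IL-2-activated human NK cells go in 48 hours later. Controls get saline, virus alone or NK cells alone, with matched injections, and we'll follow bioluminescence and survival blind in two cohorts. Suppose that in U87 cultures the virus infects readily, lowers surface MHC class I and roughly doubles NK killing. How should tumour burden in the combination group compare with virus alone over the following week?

Carrying a culture killing result into an animal assumes that the effectors can reach sensitised targets and stay active. NK assays were developed on accessible suspension cells, usually with effectors in excess. A day 22 tumour may contain roughly millions of cells, greatly outnumbering 150,000 NK cells, which will also fade without cytokine support. However, U87 grows as a compact mass suited to local injection, and activated NK cells can kill serially over several days. Assuming they are delivered into the tumour, they arrive where the virus has had 48 hours to lower MHC class I and reduce the viable population. Their number should limit the size and duration of the benefit without removing it.

Virus alone might also work so well that there is nothing left to improve. Human U87 cells are permissive, and the host has little adaptive immunity, so substantial regression is plausible. Hiding the NK contribution would require the signal to approach background within the first few days, though, and spread through an established mass takes several replication cycles. Convergence is more likely later. Conversely, NK cells could remove infected cells before they yield progeny, but the 48-hour head start and small effector dose make a net loss of efficacy unlikely.

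Bioluminescence relies on light output tracking viable cell number, and poxvirus infection can suppress host expression before death. This could exaggerate regression relative to saline, but both groups being compared receive the same virus, so it is unlikely to create a difference between them.

The combination group should therefore have a lower tumour burden than virus alone over the following week, most likely seen as an earlier, steeper fall in signal. The gap need not match the twofold effect in culture and may narrow as virus-only tumours regress. Imaging just before NK transfer and every two days afterwards should capture it.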